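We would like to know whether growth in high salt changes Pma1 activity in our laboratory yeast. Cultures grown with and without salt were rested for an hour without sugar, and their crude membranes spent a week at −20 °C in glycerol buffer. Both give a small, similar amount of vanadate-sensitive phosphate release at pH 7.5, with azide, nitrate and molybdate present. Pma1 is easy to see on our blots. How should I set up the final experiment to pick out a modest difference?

Most people would lengthen the incubation, but that also increases background, which may be all you have. Starvation removes around 80% of Pma1 activity, and frozen storage roughly halves it even in glycerol. Combined, they can make it undetectable while the blot stays strong. Your three inhibitors still leave ATPases that respond to both vanadate and oligomycin.

1. Grow new cultures, drop the sugar-free rest and assay the membranes on the day you make them. This change matters most. The salt-free culture serves as your positive control.
2. Set up replicates with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin.
3. Incubate 10 µg of protein for 60 minutes at 30 °C. Expect several tens of nmol of phosphate from the control, and use 0–100 nmol standards, including several below 10.
4. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate before comparing treatments. This requires a strain without oligomycin-resistant transporter variants.

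The size of the storage loss is uncertain across strains and conditions, so test one preparation before and after freezing if you ever need to bank samples.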